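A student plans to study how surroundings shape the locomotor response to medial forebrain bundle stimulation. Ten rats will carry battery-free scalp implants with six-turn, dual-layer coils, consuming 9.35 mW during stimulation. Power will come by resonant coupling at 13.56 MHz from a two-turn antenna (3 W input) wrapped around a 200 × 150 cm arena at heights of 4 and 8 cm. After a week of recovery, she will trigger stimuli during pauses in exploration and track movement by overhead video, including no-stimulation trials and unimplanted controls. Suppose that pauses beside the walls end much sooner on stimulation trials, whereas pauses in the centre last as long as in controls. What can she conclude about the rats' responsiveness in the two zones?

A trigger becomes a stimulus only if the implant harvests enough power at that moment. Here the antenna runs along the walls, so the behavioural zones are also zones of different magnetic field strength.

The size of that difference can be estimated. For a 2 × 1.5 m loop, the central field is roughly 0.5 A/m per ampere-turn. About 5 to 10 cm from the wire, it is roughly 2 to 3 A/m per ampere-turn. Available power scales with the square of the field, so a rat in the centre receives something like ten to forty times less than one beside a wall. Head tilt reduces coupling further, but distance is the systematic bias.

This would be harmless if even the centre supplied more than 9.35 mW, which is unlikely. Assuming an antenna current of about an ampere and a centimetre-scale receiver with a few ohms of resistance, the induced voltage there is roughly tens of millivolts, and the available power is around a milliwatt or less. The exact figure depends on the coil and tuning, but 3 W is being asked to cover three square metres. The implant will probably fail to operate across the middle, and work only near the wire.

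That failure predicts exactly the supposed result: shortened pauses at the walls and control-like pauses in the centre. Neither no-stimulation trials nor unimplanted rats distinguish an ignored stimulus from one never delivered.

She can conclude that stimulation ends pauses near the walls, but nothing about relative responsiveness in the centre, where the likeliest explanation is an unpowered implant. She should first map its output into a realistic load across the floor, at relevant head heights and tilts. She will probably need a smaller arena, antennas covering the centre, or a battery or tether, with delivery confirmed on each trial.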